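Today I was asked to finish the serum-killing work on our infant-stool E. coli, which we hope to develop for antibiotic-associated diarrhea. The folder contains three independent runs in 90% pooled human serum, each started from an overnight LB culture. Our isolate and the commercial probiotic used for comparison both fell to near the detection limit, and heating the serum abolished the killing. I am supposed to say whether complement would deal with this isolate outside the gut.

Every run began in LB, and that catches my eye. I have three repeats of one physiological state. Even an established probiotic can switch from dying in serum to multiplying in it when grown in M9 glucose, so our comparator offers no reassurance.

Tomorrow I'll wash starters of both strains and dilute them 1:100 into LB and M9 glucose, leaving out iron, yeast extract and casamino acids. After 16–24 hours at 37°C, with growth phases matched, I'll wash twice and adjust to about 10⁶ CFU/mL in PBS with calcium and magnesium. One part goes into nine parts serum, normal or heated, and I'll plate at zero, one and three hours. If counts rise above their starting value after either medium, I cannot call the isolate sensitive.

I would take an M9 result seriously because bacteria fresh from mouse feces seem to respond similarly. Few strains have been checked, so I'll ask about colonizing germ-free mice with ours. Those fecal cells must go into serum after washing alone, since regrowth could erase their gut-adapted state.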